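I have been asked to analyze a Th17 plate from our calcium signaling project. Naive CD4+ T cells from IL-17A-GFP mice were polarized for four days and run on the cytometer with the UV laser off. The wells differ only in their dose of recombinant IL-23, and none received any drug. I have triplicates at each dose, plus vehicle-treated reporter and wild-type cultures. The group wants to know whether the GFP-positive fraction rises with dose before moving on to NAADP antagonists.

My first decision is whether one gate can serve the whole plate. That fails when the treatment brings its own fluorescence. Trans-Ned 19, for instance, can add signal to the GFP channel even without UV excitation, pushing more negative cells over a vehicle gate at each higher dose. For such a compound I would need GFP-negative cells loaded at every concentration, each defining its own cutoff.

These wells received no drug, though. The only variable is IL-23, a protein that contributes no meaningful green fluorescence at culture concentrations. There is no compound signal to correct, so a common gate is appropriate.

I will select live, single CD4+ cells and place the GFP cutoff at the 99.5th percentile of the vehicle-treated wild-type culture. I will apply that cutoff unchanged to all reporter wells, then plot percent positive against IL-23 dose with the individual replicates visible. If the fraction rises, I will report it as increased reporter expression. The samples I already have are enough for this job.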